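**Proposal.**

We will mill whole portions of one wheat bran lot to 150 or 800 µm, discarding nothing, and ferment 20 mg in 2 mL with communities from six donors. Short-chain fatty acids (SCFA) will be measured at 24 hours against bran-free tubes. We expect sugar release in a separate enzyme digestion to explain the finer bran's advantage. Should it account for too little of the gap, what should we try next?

**Review.** Most readers would worry that the grades differ in composition, but both contain the whole of the same lot.

My concern is that the control removes an entire material in order to test one of its properties. Whatever follows from merely having such material present then gets assigned to that property. In fly neurons, a gene-silencing RNA with no target can activate an energy sensor, possibly by engaging the silencing machinery, so controls without any such RNA make the response look gene-specific. Here, milling multiplies surfaces as well as exposing food, and a search for better digestion assays could chase a gap that is partly physical.

Try particles that feed nothing. Glass beads can raise SCFA modestly, fine ones more than coarse, even after a day in 5% glucose. Attachment is one unproven explanation, and other groups' findings are mixed, so check with your own donors. Use washed 150 and 800 µm beads at several masses from 0 to 500 mg. Supply all these tubes with 5% glucose, and repeat at a concentration yielding about as much SCFA as bran. A physical effect should grow with bead mass and shrink with diameter, compared within each donor.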